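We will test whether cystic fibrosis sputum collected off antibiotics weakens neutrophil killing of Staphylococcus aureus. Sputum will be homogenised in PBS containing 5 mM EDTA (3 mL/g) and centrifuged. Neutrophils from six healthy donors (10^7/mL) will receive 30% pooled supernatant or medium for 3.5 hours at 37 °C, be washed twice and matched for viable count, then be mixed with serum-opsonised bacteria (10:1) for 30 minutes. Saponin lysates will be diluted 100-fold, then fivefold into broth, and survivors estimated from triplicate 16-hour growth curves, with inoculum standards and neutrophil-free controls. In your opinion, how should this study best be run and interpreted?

Pretreating and washing the neutrophils is a sound way to separate an effect on the cells from an effect on the bacteria. Because survivors are inferred from growth, I considered whether leftover sputum could alter the curves. If each wash leaves roughly 5% of the liquid, the 30% supernatant falls below 0.1% during killing, and the further 500-fold dilution leaves only a few parts per million in the broth. Cell-bound material undergoes that last dilution too. With no antibiotics in the sputum, such traces should not measurably change growth.

The comparison group does need to match the extraction buffer. Treated cells receive roughly 1 mM EDTA, enough to bind much of the calcium and magnesium in ordinary medium, so controls should receive 30% PBS-EDTA diluted equivalently. Resuspend both groups in the same calcium- and magnesium-containing medium for the killing step.

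Run each donor's two conditions together, convert time to a fixed optical density into bacterial numbers using the standards, and express survival relative to the neutrophil-free controls. Average the triplicates and compare log survival as six pairs, reporting the effect and its confidence interval. Record neutrophil viability before matching the counts.

With the buffer matched, run the study as planned. Consistently higher bacterial survival after sputum exposure would mean that this sputum pool reduces killing per viable neutrophil, and that the impairment persists after washing.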